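A well of macrophages infected with red fluorescent parasites can stay bright after the flavonol galangin has reduced the infection. The added light probably comes from compound lodged in the cells. Because it increases with dose, giving more drug can deepen the impression that the drug is failing.

A crowded bacterial droplet misleads by losing light. Its oxygen is mapped from underneath with a dye that shines brightest without oxygen. Once the centre runs out, cells there settle into a scattering veil, and oxygen seems to have returned. The mechanisms differ, but in both cases a side effect alters the readout and makes something depleted look abundant.

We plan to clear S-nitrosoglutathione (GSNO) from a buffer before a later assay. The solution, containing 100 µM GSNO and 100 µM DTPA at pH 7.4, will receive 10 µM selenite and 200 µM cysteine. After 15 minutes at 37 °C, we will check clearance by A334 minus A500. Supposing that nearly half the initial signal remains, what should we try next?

Removal is being judged by light after a treatment that can change the sample's optical properties in other ways. Success can then be hidden by its own by-products.

| Case | Target | Interference | False conclusion |
|---|---|---|---|
| Macrophages | Parasites | Dose-dependent glow | They survived |
| Droplet | Oxygen | Settled cells | The centre is aerated |
| Buffer | GSNO | Selenite–thiol products | Clearance stalled |

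Raising the selenite would repeat the mistake of adding more flavonol. Under these conditions GSNO is already gone at five or six minutes. Broad product absorbance subsequently builds to a plateau by about 13 minutes, and subtracting A500 fails to remove it.

Repeat the same mixture with full spectra every 30 seconds for half an hour. Run selenite and cysteine without GSNO to reveal product absorbance, but do not assume that this blank can be subtracted. Use the fractional drop to the lowest corrected reading as a lower bound on clearance, and accept the treatment if the spectra show that the 334 nm band has vanished.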